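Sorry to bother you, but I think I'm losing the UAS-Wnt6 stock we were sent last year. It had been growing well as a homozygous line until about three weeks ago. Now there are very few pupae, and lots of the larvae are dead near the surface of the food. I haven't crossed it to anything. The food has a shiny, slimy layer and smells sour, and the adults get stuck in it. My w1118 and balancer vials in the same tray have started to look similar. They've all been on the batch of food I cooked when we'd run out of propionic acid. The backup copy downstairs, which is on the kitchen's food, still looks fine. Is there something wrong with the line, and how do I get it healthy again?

Your line is almost certainly fine. Sour, shiny slime is typical of bacterial overgrowth, which the missing propionic acid would have allowed. That explains why your other stocks are affected while the backup is healthy.

- Discard that batch and use the kitchen's food, or recook with your usual propionic acid, typically 4 to 5 ml per litre, added once it has cooled to about 60°C.
- Restart from the downstairs copy by tipping some adults into two or three fresh vials. Leave a copy downstairs, and keep the new ones away from the affected tray.
- For stocks without a backup, move adults to fresh food every day or two for three or four transfers, since they carry the bacteria with them. Keep the later vials, using 20 or so flies each if possible, as plenty of larvae help keep slime down.
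- Freeze the old vials once the replacements have larvae, and clean the tray with 70% ethanol.

If slime returns, collect embryos, dechorionate them for two to three minutes in household bleach diluted 1:1, rinse well and put them on fresh food. Where few adults remain, rescue pupae from the walls with a damp brush, and add a strip of tissue to the new vial to stop flies sticking. You should have healthy cultures in about two weeks at 25°C.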